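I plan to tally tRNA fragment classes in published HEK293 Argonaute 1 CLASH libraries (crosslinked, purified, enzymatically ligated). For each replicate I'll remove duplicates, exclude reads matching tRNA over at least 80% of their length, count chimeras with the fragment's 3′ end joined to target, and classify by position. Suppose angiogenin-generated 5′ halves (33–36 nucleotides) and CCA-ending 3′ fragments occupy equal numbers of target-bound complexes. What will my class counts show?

Angiogenin leaves a 2′,3′-cyclic phosphate on a 5′ half, and that is the very end you need joined to the target. T4 RNA ligase requires a 3′ hydroxyl. An uncharged CCA end already has one, whereas a half must be repaired first.

How much this matters depends on the treatment before the intermolecular ligation. Wild-type T4 polynucleotide kinase can remove cyclic phosphates, but repair may be incomplete under conditions chosen for 5′ phosphorylation. A phosphatase-deficient kinase leaves them blocked, and dephosphorylation afterwards, for adapter ligation, comes too late to make a chimera.

Length pushes in the same direction. A 33–36 nucleotide half probably protrudes from Argonaute, so RNase trimming can shorten it into something you would classify as a smaller 5′ fragment. It also leaves less of a short read for mapping the target. Your 80% filter matters less, since it removes these chimeras only when the target portion is about nine nucleotides or fewer. Methylated bases can cost you some 3′ fragments during reverse transcription, but there is no reason for these losses to balance.

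Expect CCA-ending fragments to dominate and intact 5′ halves to be scarce, possibly almost absent, despite equal occupancy. Replicates will share this bias. Check the libraries' end-repair steps and read lengths, and report the counts as recovered chimeras. Comparing occupancy would need libraries with verified repair before ligation and spike-ins carrying each kind of end.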